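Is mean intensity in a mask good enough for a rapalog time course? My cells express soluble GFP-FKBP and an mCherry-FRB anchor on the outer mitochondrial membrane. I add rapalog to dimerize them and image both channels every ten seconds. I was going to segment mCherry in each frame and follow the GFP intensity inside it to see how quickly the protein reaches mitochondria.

Yes, it is. Masks miss recruitment when a protein collects beside the organelle, as can happen with cargo on vesicles. Your soluble protein binds directly to the anchor you are segmenting, so the two signals will coincide at optical resolution. Subtract background in each frame, then divide mean GFP inside the mCherry mask by mean whole-cell GFP to allow for bleaching. Normalize to the frames before rapalog, plot the ratio against time, and report how long it takes to rise halfway from baseline to plateau.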